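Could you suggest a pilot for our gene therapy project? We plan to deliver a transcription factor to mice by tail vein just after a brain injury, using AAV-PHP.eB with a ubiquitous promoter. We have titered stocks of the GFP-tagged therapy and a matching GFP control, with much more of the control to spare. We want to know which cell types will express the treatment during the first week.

Most people would map the spare GFP control, but matching capsid and promoter does not guarantee matching cell types. PHP.eB enters through endothelium, which both injury and cargo can alter. A reporter can fill injured vessels while the therapy appears mainly in neurons. Give the therapeutic stock to injured mice at your intended dose, route and time, alongside injured and healthy GFP controls. Around days 3 and 7, co-stain for GFP, cargo and cell-type markers. Few designs have been checked, so let your own therapeutic group supply the answer.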